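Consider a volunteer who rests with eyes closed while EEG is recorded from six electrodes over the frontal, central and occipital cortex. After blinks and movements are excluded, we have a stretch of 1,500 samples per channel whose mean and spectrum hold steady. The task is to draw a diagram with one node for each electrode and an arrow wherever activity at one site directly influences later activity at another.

Neural couplings can be nonlinear, and just a few such couplings can make linear measures, including partial directed coherence (PDC), draw false arrows throughout a network. These arrows can pass phase-shuffled surrogate tests. Therefore, also compute partial mutual information on mixed embedding (PMIME), a nonlinear measure, and compare densities and edges. If PDC is much denser and disagrees strongly, distrust its entire diagram. Disagreement does not prove nonlinearity, because PMIME can fail when coupling is confined to frequency bands. Findings vary between laboratories, so test both measures on simulated networks resembling your recording.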